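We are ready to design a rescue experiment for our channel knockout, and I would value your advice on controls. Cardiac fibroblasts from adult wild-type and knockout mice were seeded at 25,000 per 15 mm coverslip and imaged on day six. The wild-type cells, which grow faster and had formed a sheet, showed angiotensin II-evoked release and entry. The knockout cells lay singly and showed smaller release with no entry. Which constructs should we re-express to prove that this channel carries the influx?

First establish that the defect survives when the genotypes are equally dense. You seeded about 140 cells/mm², and only the wild type filled in. Fibroblasts that remain sparse on glass become myofibroblast-like in roughly five days, with reduced release and sometimes no detectable entry. Slow growth alone could therefore explain your traces, and a construct that restored growth could appear to restore the channel's current.

Repeat the comparison with both genotypes above about 300 cells/mm² from the outset.

1. Give each heart's non-myocyte fraction its own 25 cm² flask with 10% serum, refreshing the medium two hours later.
2. Harvest after 24 hours with roughly three minutes of trypsin, then wash, count, and bring to 1,000 cells/µL.
3. Spot 10 µL onto the center of a dry coverslip, allowing a diameter of about 6 mm at most. Density is attached cells divided by πd²/4, so a 5 mm spot yields about 500 cells/mm².
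4. Allow one to two hours of humidified attachment, guarding against drying, before slowly adding 1–2 mL of medium.
5. Move from serum to 0.01% bovine serum albumin for at least the last 24 hours.
6. Record both genotypes at the same age, between days four and six, using small intracellular regions well inside the patch.

Count nuclei at imaging and adjust seeding if the groups have diverged. Stain companion coverslips for α-smooth muscle actin. Wild-type controls should show a transient with 100 nM angiotensin II in Ca²⁺-free solution and a smaller plateau in 2 mM Ca²⁺. Support for the exact density target is thin, so include a density series if the outcome is unclear.

If knockout entry returns, the channel is not required for it under these conditions. If entry remains absent in matched, dense cultures that are largely negative for the marker, proceed with the intact channel, a nonconducting version, and empty vector, all plated this way.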